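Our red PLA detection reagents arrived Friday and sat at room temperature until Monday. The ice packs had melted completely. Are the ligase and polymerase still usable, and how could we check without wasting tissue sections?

They may well still work, but test them before using tissue. Enzymes in glycerol often survive a weekend at room temperature, though the polymerase is fairly heat sensitive and the ATP in the ligation buffer can also suffer. Put everything at −20°C now, protected from light, and ask the supplier about a replacement today, especially if delivery was delayed.

Test on fixed cultured cells with an antibody pair that has worked before. If you have none, use one reliable primary against an abundant protein with both PLUS and MINUS probes against its species. Include a no-primary well and, if you can borrow one, a trusted kit for comparison. Dilute the primary enough to give countable dots, because a saturated signal hides partial loss of activity.

Similar dot numbers and brightness, with a clean negative, mean you can go ahead. Fewer dots point loosely to ligation, while small, dim dots suggest weak amplification. Swapping in one trusted enzyme at a time will identify the culprit. Without a reference kit, plentiful bright dots show that the reagents work, but not that they are at full strength.

If the cells look good, run one spare section before committing the rest, and use the same kit throughout any quantitative comparison. If the signal is weak, replace the kit rather than compensating with longer incubations.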